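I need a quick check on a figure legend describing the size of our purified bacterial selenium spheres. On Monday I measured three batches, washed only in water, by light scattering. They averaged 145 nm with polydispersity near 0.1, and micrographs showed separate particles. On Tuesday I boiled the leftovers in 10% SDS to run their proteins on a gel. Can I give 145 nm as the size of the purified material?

Yes. Trouble arises when sizing follows detergent exposure. Triton X-100 can clump these particles more than boiling SDS while stripping less of their lipid-rich cap, and SDS unpredictably preserves or increases diameter. Laboratories disagree, so you would check treated samples for composition and aggregation separately.

Your sizing came before the SDS, which therefore cannot have affected it. Report 145 nm as the mean hydrodynamic diameter in water, give the standard deviation across the three batches, and include the polydispersity. You need no further experiment.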